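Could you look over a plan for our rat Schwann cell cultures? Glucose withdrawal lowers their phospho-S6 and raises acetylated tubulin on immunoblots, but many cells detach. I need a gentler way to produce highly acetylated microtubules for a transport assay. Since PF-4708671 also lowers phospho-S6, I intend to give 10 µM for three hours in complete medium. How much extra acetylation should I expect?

Plan for a possible decrease. Stress that suppresses mTORC1 leaves S6K1 inactive with Thr389 dephosphorylated, whereas PF-4708671 blocks catalysis while phosphate builds up at that site. Dephosphorylated, cytoplasmic S6K1 is thought to support tubulin acetylation, so the drug may drain the very pool you need. That mechanism is an inference, and the drug evidence is confined to one prostate cancer line, so pilot it in Schwann cells first.

Run several doses for three hours and a time course at 10 µM, with matched vehicle and a separate glucose withdrawal. Probe each lysate for phospho-Thr389, total S6K1, phospho-S6, total S6, acetylated tubulin and total α-tubulin. Divide acetylated by total tubulin, then divide by the same ratio in the control.

Use falling phospho-S6 to confirm inhibition. The drug should raise phospho-Thr389 and lower acetylation, while withdrawal should move both the other way. If you see that split, drop the drug as your substitute and try a shorter or milder withdrawal, confirming the acetylation gain before you measure transport.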